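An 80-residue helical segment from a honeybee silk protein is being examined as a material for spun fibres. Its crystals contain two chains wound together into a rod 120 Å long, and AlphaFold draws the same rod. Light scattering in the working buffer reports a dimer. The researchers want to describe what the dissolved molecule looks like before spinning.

Helices rise 1.5 Å per residue, so this dimer spans 120 Å if straight, or about 60 Å as two hairpins. Both weigh the same, and similar packing energies let crystal and prediction err together.

Shape must therefore be measured, using size-exclusion-coupled small-angle X-ray scattering. At scattering vector q, a rod's intensity follows I ∝ exp(−q²Rc²/2)/q. Hence ln(qI) against q² has slope −Rc²/2, giving the cross-sectional radius (keep qRc below 1.3). The distance distribution's endpoint gives length. Empirically, full length with Rc of 8–9 Å supports two helices, whereas half length with 10–14 Å suggests four.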